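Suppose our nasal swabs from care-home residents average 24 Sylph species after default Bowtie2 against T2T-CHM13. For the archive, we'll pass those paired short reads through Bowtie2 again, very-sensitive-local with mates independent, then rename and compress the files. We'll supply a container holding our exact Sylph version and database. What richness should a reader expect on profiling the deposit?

Database drift would ordinarily be the first concern, but your container removes it.

Your reader will, though, be measuring a copy that has had one more round of removal than the copy you analysed. Such a round can seem trivial by volume and still be decisive for a count, because the weakest entries need lose only a little support to disappear.

Here those entries are the residents' low-abundance species. Your reader would recover much the same dominant organisms but a far shorter list, and might decide that your paper was wrong. Short matches probably remove some bacterial reads, or else some human reads that were mistaken for bacteria, so the discrepancy wouldn't show which list was right.

Expect something near eight species. Even on previously cleaned nasal reads, very-sensitive-local, unpaired filtering can cost about two-thirds of Sylph richness. Get your actual figure before submission by profiling both versions in the container, with only intact pairs retained, and calculating 1 − (archive count / default count) per resident. Do deposit the stricter version for privacy, and hold the inputs under controlled access. In the paper, give both counts, check your conclusions against each, and state which one the public files reproduce.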